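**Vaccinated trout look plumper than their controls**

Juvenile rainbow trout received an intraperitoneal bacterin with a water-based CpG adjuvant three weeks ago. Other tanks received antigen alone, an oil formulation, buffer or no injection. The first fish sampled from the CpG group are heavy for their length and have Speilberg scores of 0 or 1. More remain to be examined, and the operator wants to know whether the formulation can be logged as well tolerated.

Logging it now could count a side effect as good growth. Abdominal fluid raises the condition factor, K = 100 × weight (g) / fork length (cm)³, while leaving lesion scores low. The entry could also overlook pigmentation, which occurs without adhesions in trout but does not enter the Speilberg scale below grade 5.

Check each remaining fish for distension while it is intact. Open the belly away from the injection site, record fluid separately from vaccine residue, and see whether the fish with high K are those holding fluid.

Give pigment and adhesions their own grades, from 0 to 3 for none, single, moderate and extensive. Examine the fat under the needle track in every group, since antigen alone can cause spots.

Fix that site, anterior kidney, spleen, liver and heart, however normal they look. Use hematoxylin and eosin for inflammation and martius scarlet blue for fibrin, reading both against concurrent controls.

Report affected/examined counts and repeat around week ten. Swelling may subside by then, but its time course is poorly established.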